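When an inhibitor alters two processes that feed one measurement, both effects are usually attributed to the process on its label.

DL-AP5 is given to neurons to block NMDA receptors and so reduce injury. In mild acidosis, its L-isomer also enhances an acid-sensing channel that promotes injury. The harm might cancel the benefit, making the receptors seem unimportant.

N-acetylcysteine is given to irradiated leukemia cells to test whether protection by the analogue 8-CPT-cAMP requires reactive oxygen. The two compounds together kill cells even without radiation, possibly through calcium signalling, and this passes for lost protection. The mechanisms differ, but the error of attribution is shared.

**Worked case**

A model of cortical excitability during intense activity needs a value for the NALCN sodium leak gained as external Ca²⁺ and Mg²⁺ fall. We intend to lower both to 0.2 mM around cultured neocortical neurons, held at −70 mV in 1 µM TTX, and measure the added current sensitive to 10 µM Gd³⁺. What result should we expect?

Once again, a drug's whole effect is being equated with one target, so any second action will enter the total unnoticed. Gd³⁺ stands where DL-AP5 and the antioxidant stood. Its second action is probably block of an unidentified, voltage-dependent outward current that low divalents also recruit. Expect only a few picoamperes of net inward current, with some cells going the other way. The model would receive too little leak.

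The earlier cases call for a cleaner reagent, but here we change the voltage. Measure the Gd³⁺-sensitive gain, D, with 50 ms steps from −100 to −50 mV. Contamination appears minimal at −100 mV, so with reversal at 0 mV, the resting estimate is 0.7 × D(−100). Let the model explore values on both sides of this. The formula assumes ohmic behaviour, and if hyperpolarization lowers NALCN conductance as it can in cell lines, the estimate could be nearly threefold too low.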